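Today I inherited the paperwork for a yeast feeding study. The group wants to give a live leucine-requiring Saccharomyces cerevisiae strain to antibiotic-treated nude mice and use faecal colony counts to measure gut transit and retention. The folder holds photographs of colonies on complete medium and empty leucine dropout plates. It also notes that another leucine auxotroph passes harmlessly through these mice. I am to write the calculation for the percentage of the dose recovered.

That percentage only measures passage if the yeast never divides. The empty plates tell me what happens with no leucine, but a gut contains leucine from food and the host. Cells could multiply there and still fail on dropout plates afterwards. Nor can I borrow the older strain's record, because it might need much more leucine.

I therefore need both strains' thresholds. I will wash each twice, seed equal numbers into duplicate wells with zero leucine or a wide twofold series, and follow cell counts long enough to catch a few slow doublings. Across three independent runs, I will note where growth first exceeds the zero wells and where it levels off. If ours starts at trace levels or far below the reference, I will assume it divides in mice and look for a stricter marker.

I know of no validated cutoff for yeast, so I also want a four-week pilot at the intended dose, with normal controls and humane endpoints. I will calculate log2(total recovered/inoculated), remembering that losses can hide division, and replate isolates with and without leucine.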